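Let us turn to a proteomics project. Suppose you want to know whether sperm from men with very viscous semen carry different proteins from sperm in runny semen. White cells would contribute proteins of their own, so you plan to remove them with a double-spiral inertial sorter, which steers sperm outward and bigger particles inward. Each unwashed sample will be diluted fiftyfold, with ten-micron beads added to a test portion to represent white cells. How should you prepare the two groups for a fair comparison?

You might say that every sample should go through once. But watch the beads. With runny semen, they go inward as intended. With very viscous semen, despite all that dilution, most come out alongside the sperm. Your groups would then differ in how well the sorter worked, and sperm counts would give no warning, because the sperm stay on their usual path.

So take the outer fraction and feed it back in, throwing away the inner fraction every time, for four passes at two milliliters per minute per channel. Begin with enough to stay above your dead volume, since fifty milliliters ends up as roughly three. The first pass or two will look hopeless. Carry on, and separation returns, leaving you most of the sperm and very few beads.

Bead removal still finishes slightly short of what four passes give with runny semen. Nor can we take for granted that actual white cells in unwashed semen behave like beads. For our project, then, we sort the viscous samples four times and measure carryover in both groups before interpreting any protein difference.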